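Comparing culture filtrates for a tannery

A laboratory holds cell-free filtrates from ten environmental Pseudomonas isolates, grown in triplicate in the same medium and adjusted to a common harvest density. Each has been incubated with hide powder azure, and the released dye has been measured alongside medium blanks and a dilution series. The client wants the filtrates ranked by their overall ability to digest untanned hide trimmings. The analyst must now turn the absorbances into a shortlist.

A protease reading describes how well a mixture of enzymes attacks the particular substrate supplied. Trouble arises when that reading stands in for something else. In Pseudomonas aeruginosa, for example, a lasR mutant may go on digesting hide powder after losing most of its activity against casein and elastin, so those two substrates are needed to classify LasR-associated protease loss.

The tannery, however, is asking about bulk digestion of hide. Any enzyme that solubilizes the powder contributes to the property of interest, and no conclusion about a regulator is being drawn. The existing assay is appropriate.

The analyst should subtract the medium blank from each absorbance and confirm that the result lies within the usable range of the dilution series. Samples above that range are diluted and measured again. Each reading is then converted to relative activity from the curve and multiplied by its dilution factor. Finally, the triplicates are averaged and the filtrates ranked, with differences smaller than the replicate scatter treated as ties. The highest-ranking filtrates form the shortlist.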